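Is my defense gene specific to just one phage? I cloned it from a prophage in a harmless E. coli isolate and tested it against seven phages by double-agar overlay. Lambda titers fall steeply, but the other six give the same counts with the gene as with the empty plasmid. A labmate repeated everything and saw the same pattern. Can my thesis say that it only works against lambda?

Not yet. A phage making far fewer offspring can still form plaques, whoever repeats the overlay. Measure replication of all seven in broth.

Give matched gene and empty-plasmid cultures about one phage per 500 cells. Once control phage has multiplied at least a hundredfold, but before it levels off, titer cell-free samples on a permissive strain. Divide output by input. Consistently lower replication across three biological replicates indicates defense, provided the strains grow equally.

Broth can give larger, steadier effects, but this is established for only one defense family, so report your overlays too.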